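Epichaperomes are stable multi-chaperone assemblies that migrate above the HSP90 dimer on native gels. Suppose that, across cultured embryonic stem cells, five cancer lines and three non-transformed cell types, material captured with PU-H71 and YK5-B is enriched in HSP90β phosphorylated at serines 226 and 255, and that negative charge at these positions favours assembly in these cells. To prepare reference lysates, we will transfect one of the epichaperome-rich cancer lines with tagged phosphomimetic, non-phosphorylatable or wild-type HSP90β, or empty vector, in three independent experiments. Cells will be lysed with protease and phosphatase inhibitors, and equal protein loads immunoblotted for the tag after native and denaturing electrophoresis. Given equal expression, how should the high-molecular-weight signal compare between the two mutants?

Your two mutants fix the charge at the positions that you are supposing favour assembly. The phosphomimetic carries negative charge at 226 and 255 regardless of kinase activity, while the non-phosphorylatable protein cannot acquire it. An epichaperome-rich line supplies the necessary partners, and blotting for the tag follows each construct's own incorporation.

One question is whether culture conditions create the link between phosphorylation and assembly. That could matter if you were extrapolating to patient tissue, but you are making reference lysates from one of the very lines in which the relationship is taken to hold. Even a link entirely specific to culture would leave this comparison intact.

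Endogenous HSP90 is more relevant, because it could pair with the non-phosphorylatable protein and carry some tag into assemblies. To erase the difference, it would have to make the tagged subunit's own charge practically irrelevant. Given your premise, some residual incorporation is much more likely than complete rescue.

With equal expression confirmed on the denaturing blot, you should see more high-molecular-weight tag signal above the dimer with the phosphomimetic than with the non-phosphorylatable mutant. The latter should run mainly as dimer, though its upper bands need not vanish. Wild type will probably fall between them, and may approach the phosphomimetic if it is heavily phosphorylated in this line. Empty vector should give no specific tag signal.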